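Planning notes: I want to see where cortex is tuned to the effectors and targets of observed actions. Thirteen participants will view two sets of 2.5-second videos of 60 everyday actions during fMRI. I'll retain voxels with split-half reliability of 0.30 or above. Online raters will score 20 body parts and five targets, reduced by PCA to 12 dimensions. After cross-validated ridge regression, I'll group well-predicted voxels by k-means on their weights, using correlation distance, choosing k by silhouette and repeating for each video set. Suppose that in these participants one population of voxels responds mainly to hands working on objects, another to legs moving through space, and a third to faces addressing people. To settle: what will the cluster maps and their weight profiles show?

Your weights describe how BOLD responses vary with the rated features, so one concern is that those features could dictate the groupings. That would matter if the dominant tuning lay outside your model. Here, hands, legs, faces and their targets are what you are rating, and such large contrasts should survive PCA. Unmodelled tuning might hide subdivisions, but is unlikely to erase these three populations.

K-means also returns clusters when none exist. Without distinct populations, you would expect weak silhouettes and boundaries that depend on k, while noise-driven groups would fail to recur across video sets. Correlated visual properties, such as outdoor scenery accompanying walking, could give a repeatable signal and recruit some extra voxels. They would have to rival the tuning you have stipulated to reorganise the solution, and nothing here suggests that.

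You should most likely get three main clusters that broadly agree across video sets. Projected back onto the original ratings, one profile will peak on hands and objects, another on legs and space, and the third on faces and people. Plausible locations are lateral occipitotemporal and intraparietal cortex, parahippocampal and medial parietal cortex, and superior temporal and fusiform cortex, respectively. Because effector and target covary, read each profile as a joint preference.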